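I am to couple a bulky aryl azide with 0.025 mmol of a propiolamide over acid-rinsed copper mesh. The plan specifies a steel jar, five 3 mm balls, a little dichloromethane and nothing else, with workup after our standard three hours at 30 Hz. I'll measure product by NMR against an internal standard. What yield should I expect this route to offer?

I notice that an awkward case gets one measurement on an ordinary timetable. Until enough time passes, a low rate is indistinguishable from a low ceiling. Toxoplasma assays have this trouble: parasites that survive a drug can grow too slowly to clear visible patches in host cells within the usual week, and so get counted as dead.

Here the slow grower is my hindered pair. I should expect something like a tenth of the theoretical yield, and might then wrongly write off the mesh.

There is also a piece of chemistry I couldn't have deduced. A reductant seems pointless when copper metal needs oxidizing, yet sodium ascorbate can about triple the early yield, for reasons still unproven. With longer milling too, most of the alkyne can become product, though few substrates have been tried. I'll run jars with and without one equivalent of ascorbate, each with mesh at eight times the alkyne's mass, and compare them at three, six and eight hours. I'll quote a yield once conversion stops climbing.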